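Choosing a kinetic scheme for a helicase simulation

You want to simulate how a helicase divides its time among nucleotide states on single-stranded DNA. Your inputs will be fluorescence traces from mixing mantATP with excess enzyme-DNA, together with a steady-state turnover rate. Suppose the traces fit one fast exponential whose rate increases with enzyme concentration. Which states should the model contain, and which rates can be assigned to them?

Do not settle on binding, cleavage and release alone because the trace has one phase. If a slow intermediate step is left out, the simulation will assign its time to the wrong state. A label can miss a phase: PcrA has a slow rise with deac-aminoATP that is not apparent with mantATP, although evidence for that contrast is limited. Dimming as product leaves may offset the rise, or the dyes may respond to different events.

1. Confirm that mantATP is hydrolyzed under the conditions of the trace.
2. Mix enzyme-DNA with several concentrations of mantADP, all in large excess. Fit kobs = kon[mantADP] + koff, verify koff with an unlabeled ADP chase, and take Kd = koff/kon.
3. Estimate the bound fraction of product as [E]/([E] + Kd), using enzyme concentration after mixing. There is no established cutoff, though about two-thirds is workable for the helicase RecD2.
4. Try another analog. This matters most, because refitting cannot recover a step that leaves no signal. If much product escapes, choose a hydrolyzable analog with a tighter-binding diphosphate. If almost none escapes, cancellation is unlikely, but another dye may sense what mant does not.
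5. If a slow phase emerges, check that its rate does not depend on enzyme concentration. For a mant signal, also confirm it with single-isomer 3′-mant-2′-deoxyATP.
6. Measure that analog's cleavage by quench-flow and its phosphate release with a biosensor. Equal rates leave the order open, since rapid cleavage follows at the pace of a slow earlier step.
7. Repeat with ATPγS carrying the same dye, and verify negligible hydrolysis over the recording.

Keep each analog's constants separate, since labels alter rates. Mant roughly halves RecD2 turnover, for example. Add a state before cleavage if the slow phase survives step 7. Otherwise, simulate schemes with and without it and report the occupancies as dependent on the model.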